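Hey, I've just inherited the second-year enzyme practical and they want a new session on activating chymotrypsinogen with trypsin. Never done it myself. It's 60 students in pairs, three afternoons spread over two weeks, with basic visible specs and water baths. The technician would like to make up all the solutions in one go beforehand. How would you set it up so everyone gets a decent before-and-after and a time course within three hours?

I'd have each pair run one activation tube and assay timed samples with Suc-AAPF-pNA, a chymotrypsin substrate that turns yellow and that trypsin barely touches.

1. Have the technician make chymotrypsinogen at 2 mg/mL and TPCK-treated trypsin at 0.1 mg/mL, both in 1 mM HCl, plus 20 mM substrate in DMSO. Freeze separate portions for each afternoon at −20 °C. The buffer is 100 mM Tris pH 8 with 10 mM calcium chloride, which keeps refrigerated.

2. Students mix 50 µL zymogen with 930 µL buffer and assay it as their "before". They then add 20 µL trypsin and incubate at 25 °C.

3. At 2, 5, 10, 20, 30 and 45 minutes, they add 10 µL to a cuvette containing 980 µL buffer and 10 µL substrate, reading at 405 nm every 15 seconds for a minute.

4. They finish with trypsin-only and incubated zymogen-only controls, then plot rate against activation time.

Allow 30 minutes for briefing, 90 at the bench and 45 for analysis. If specs are shared, stop each assay after exactly two minutes with 200 µL of 30% acetic acid and read later.

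Do rehearse with thawed stocks, adjusting trypsin to plateau around 30 minutes and sample size to give at most 0.3 absorbance units per minute. Keep those results for any pair whose run fails.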